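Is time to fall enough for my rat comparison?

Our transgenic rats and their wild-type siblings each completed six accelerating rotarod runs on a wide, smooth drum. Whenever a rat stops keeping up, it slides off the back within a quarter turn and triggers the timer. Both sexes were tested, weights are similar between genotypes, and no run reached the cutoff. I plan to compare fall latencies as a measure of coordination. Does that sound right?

Yes. Fall latency needs splitting when animals cling and ride through full revolutions, because it then mixes keeping pace with hanging on. Your rats slide off within a quarter turn, so there is no riding phase to separate.

Fit latency against genotype, sex and run, with rat as a random effect, and give the genotype estimate with its confidence interval. Add a genotype-by-run interaction if you want to compare improvement with practice. Earlier falls would be consistent with poorer coordination. Mention in your write-up that the rats never rotated with the drum.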